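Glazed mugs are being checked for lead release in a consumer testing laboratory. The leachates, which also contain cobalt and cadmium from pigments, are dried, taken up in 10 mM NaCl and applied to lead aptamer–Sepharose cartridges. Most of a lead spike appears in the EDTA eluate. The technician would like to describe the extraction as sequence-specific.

**1. Does the spike justify that description?**

No. At low sodium concentrations, DNA sorbents catch divalent metals regardless of sequence.

**2. What should change?**

Suppress that background by conditioning and loading in 5 mM MgCl₂ alone at pH 6.0. Wash a 30 mg bed with 5 mL of it. Keep these steps at 4 °C, then elute at room temperature.

**3. What would demonstrate specificity?**

Run spiked leachate through aptamer and poly-T cartridges, measuring all three metals in each fraction. Look for lead recoveries near 80% and 10% respectively, with cobalt and cadmium mostly washed away.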